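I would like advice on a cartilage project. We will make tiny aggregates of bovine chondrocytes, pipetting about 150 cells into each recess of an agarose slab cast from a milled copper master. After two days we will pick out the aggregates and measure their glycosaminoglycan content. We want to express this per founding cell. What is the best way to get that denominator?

Most people would divide by 150, but that is only a ceiling. Walls of copper-molded agarose can retain about a tenth to half of the cells, largely for days, a risk to check with chondrocytes. Count what your pipette delivers, then load about five extra wells. Scan their full depth after roughly two hours and again a day later. Your denominator is cells delivered minus cells outside the aggregate, reported with its counting time alongside the seeded number. With empty walls, keep the delivered figure. With heavy, lasting losses, try wells shaped by air.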